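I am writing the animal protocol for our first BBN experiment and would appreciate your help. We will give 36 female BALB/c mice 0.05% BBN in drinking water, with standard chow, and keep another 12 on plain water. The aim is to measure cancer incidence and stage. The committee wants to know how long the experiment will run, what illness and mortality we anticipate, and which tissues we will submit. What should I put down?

The usual first draft predicts late bladder tumors and few early deaths, because BBN acts slowly in females. That suits C57BL/6 females. In yours, expect carcinoma of the renal pelvis or ureter in close to nine in ten evaluable mice by weeks 17–20, and bladder cancer in a fifth at most. Submitting only bladders would make cancer deaths look like nonspecific toxicity.

1. Settle the model. Keep BALB/c females for upper tract cancer, or order C57BL/6 males for bladder cancer.

2. List invasive upper tract urothelial carcinoma as the most probable cause of weight loss and death, pending necropsy. Obstruction and kidney failure are possible mechanisms, but are unproven.

3. End near week 17, and allow for losing perhaps a third early. Record weight, hunching, hematuria, and water intake from the first month, since invasion can begin by about two months. Agree on humane endpoints with your veterinarian.

4. Name the chow and keep it constant. A purified, alanine-free diet can suppress upper tract tumors while bladder cancer still develops, though the responsible factor is unknown.

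5. Submit both kidneys, both entire ureters, and the bladder from every animal, including any found dead. Section even normal-looking pelves and ureters, as disease is often unilateral. Use your plain-water mice for normal tissue, because the opposite side also sustains DNA damage.

6. Report the sites separately. Upper tract incidence is (left-positive + right-positive − bilateral) divided by mice examined. With P positive mice, E examined, and U unexamined deaths, also give bounds of P/(E + U) and (P + U)/(E + U).

7. Verify that declining animals had invasive upper tract tumors and drank normally. If either check fails, investigate other causes.

Tell the committee that these estimates come from small numbers at one institution, and that the cause of early deaths is inferred. Include a pilot with your own supplier and chow, and do not carry the figures over to other doses or durations.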